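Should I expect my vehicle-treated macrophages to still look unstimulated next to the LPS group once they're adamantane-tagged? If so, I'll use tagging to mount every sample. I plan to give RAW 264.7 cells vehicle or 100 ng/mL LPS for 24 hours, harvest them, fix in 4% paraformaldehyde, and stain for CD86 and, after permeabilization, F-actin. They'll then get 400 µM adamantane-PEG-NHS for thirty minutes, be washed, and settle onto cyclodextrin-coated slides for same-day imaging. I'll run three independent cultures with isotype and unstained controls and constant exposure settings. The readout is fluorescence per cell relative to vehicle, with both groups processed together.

Adamantane-PEG-NHS provides an anchor, but it also acylates protein amines and decorates the cell with hydrophobic groups. On live macrophages, that treatment, its solvent or any contaminating endotoxin might provoke a response. Here it arrives after paraformaldehyde fixation and permeabilization, when the cells can no longer signal, make CD86 or rebuild their actin.

What about the cyclodextrin? Besides binding adamantane, it can extract membrane cholesterol, and contact with a coated surface can change how living macrophages spread. Neither can activate a fixed cell. Harvesting does occur while the cells are alive and may round them or disturb actin, but it is brief relative to CD86 induction, applies to both groups and would happen with or without tagging.

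Could the tag change the fluorescence instead? The NHS ester can modify lysines on CD86 and on the antibodies, but staining is already complete, so it cannot block the initial recognition of the epitope. It is also unlikely to strip bound antibody or appreciably quench common dyes, and neither adamantane nor PEG contributes meaningful visible fluorescence. The extra incubation and washes may remove a little actin stain, particularly if it is phalloidin, but the exposure is short and imaging is on the same day. With both groups processed together, a proportional loss cancels in the ratio to vehicle.

Might capture select unusual cells? LPS-treated cells may be larger and carry more tags, but fixation should leave amines available in both groups, and attachment through many contacts gives little reason to expect that only the brightest vehicle cells would stick.

Paraformaldehyde can add autofluorescence, and macrophage Fc receptors can bind antibody nonspecifically. The unstained and isotype controls already address those backgrounds, while constant exposure keeps intensities comparable across the groups in each of the three cultures.

You should expect the vehicle cells to retain their unstimulated appearance relative to the LPS group, because their state is fixed before they encounter either the tag or the slide. Go ahead and use tagging to mount every sample.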